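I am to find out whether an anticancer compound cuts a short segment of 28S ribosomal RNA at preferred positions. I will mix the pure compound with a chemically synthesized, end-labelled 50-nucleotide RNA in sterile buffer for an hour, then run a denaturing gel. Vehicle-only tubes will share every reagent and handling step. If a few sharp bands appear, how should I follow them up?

Stray ribonuclease is the obvious worry, but the vehicle tubes will reveal damage from buffers or handling.

Neat rRNA fragments after drug treatment also bring to mind the way biological stocks add activities of their own to an experiment. Leftover surface-sugar genes in laboratory E. coli, for instance, can hinder an introduced sugar pathway and make it seem inefficient. In drug-treated cell cultures, resident Mycoplasma can replace the usual smear with sharp bands, so those call for a PCR test before any talk of mechanism.

That requires a culture to be infected. My RNA comes from a synthesizer and meets the compound in buffer, with no cells at any stage.

I can map the bands in the ordinary way. I will run a concentration and time series beside alkaline hydrolysis and RNase T1 ladders, read off the positions, and report the cuts that increase with exposure above the vehicle background.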